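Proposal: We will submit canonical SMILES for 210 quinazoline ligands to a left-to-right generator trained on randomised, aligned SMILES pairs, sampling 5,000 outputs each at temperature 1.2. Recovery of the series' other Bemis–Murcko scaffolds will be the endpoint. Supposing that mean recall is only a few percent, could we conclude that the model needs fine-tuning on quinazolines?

Review: This design judges a model's knowledge from just one of many equivalent ways of writing its input. A generator trained on pairs with matching openings probably tends to preserve what it reads first and rewrite what follows. Canonical strings often start in a side group, leaving the quinazoline among the editable atoms. Low recall could therefore reflect atom order, and you might pay for fine-tuning that you don't need.

Before drawing that conclusion, put the shared core at the start of each input. This can raise sampled recall severalfold, although the evidence is narrow. Shuffle atom numbers, write non-canonical SMILES, and keep one per ligand whose output order begins with the quinazoline atoms. On a subset, compare these with canonical inputs at the full budget, also trying the core as a forced decoder prefix with its substitution positions left open. Consider fine-tuning if recall stays poor with the core leading.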